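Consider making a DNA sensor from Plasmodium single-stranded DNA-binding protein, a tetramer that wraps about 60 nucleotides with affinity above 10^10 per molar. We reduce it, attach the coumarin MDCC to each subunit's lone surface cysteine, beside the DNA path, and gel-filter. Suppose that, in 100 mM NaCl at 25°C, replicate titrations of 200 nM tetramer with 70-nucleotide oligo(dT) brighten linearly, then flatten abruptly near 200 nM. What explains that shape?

We are seeing a stoichiometric titration, in which each tetramer binds one oligonucleotide until the protein runs out. An affinity above 10^10 per molar means a dissociation constant below 0.1 nM, at least 2,000 times lower than our protein concentration. Virtually every added strand therefore binds, and a 70-mer is long enough to wrap one tetramer fully. Each complex adds the same increment of coumarin fluorescence, giving a straight line until all 200 nM of tetramer is occupied.

We might wonder whether four dyes beside the DNA path hinder binding. They would have to weaken it greatly to affect this curve. Even at a dissociation constant of 1 nM, we would have roughly 93% occupancy at equivalence, and pronounced rounding would need about 10 nM or more. The abrupt corner at one strand per tetramer tells us that the labelled protein still binds tightly, with the expected stoichiometry.

The breakpoint thus measures our active tetramer concentration, and below it we have a linear sensor for this DNA.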